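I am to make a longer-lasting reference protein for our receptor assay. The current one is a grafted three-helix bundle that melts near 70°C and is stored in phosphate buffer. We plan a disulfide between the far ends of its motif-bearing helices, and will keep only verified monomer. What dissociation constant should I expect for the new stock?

Covalent dimers could fake tighter binding, but keeping only monomer deals with that.

I am tempted to copy over the old value, since a folded protein can hardly become more folded. But then I would be letting overall shape vouch for a precise function. An early requirement can be met while a stricter one fails, making things seem more complete than they are. Hormone-deficient fly larvae fed cholesterol can manage one moult, probably on residual enzyme activity, and look rescued although they then stall.

My melting curve is that first moult. It says that helices form, while the receptor needs them at the right angles. If only a small fraction of molecules hold that arrangement, the apparent KD is the intrinsic KD divided by that fraction. There could be plenty of room to improve, and copying the old value would then miscalibrate the assay.

So I cannot promise an unchanged KD. A distant, scaffold-only disulfide can tighten binding over tenfold, even beating crosslinks beside the motif, probably by repositioning it. With so little evidence, I cannot promise a gain either. I will make a junction variant and a motif-to-third-helix variant too, and scout all three alongside the parent from 5 nM to 50 µM. Each then gets its own twofold series around its estimated KD, with extra dissociation time, before I label any stock.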